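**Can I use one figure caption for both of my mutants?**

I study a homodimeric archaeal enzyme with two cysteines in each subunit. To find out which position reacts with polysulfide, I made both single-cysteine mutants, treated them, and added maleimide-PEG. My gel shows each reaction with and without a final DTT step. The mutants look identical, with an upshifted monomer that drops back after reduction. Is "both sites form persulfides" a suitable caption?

For now, write "both variants form a DTT-reversible adduct consistent with a persulfide or a labile sulfur bridge." Polysulfide can tie two subunits together, and they can come apart as PEGylated monomers while you label them. One mutant could be fully crosslinked and the other not at all, yet your lanes would match.

To tell, you need protein that never met the label:

1. Treat each mutant again and set aside a third untouched.
2. Add 1–5 mM maleimide-PEG to the remainder, then reduce half of that with excess DTT.
3. Load all three together on non-reducing SDS-PAGE, and skip boiling.
4. For each untouched sample, divide the dimer signal by the sum of the dimer and monomer signals.

If it starts as monomer, a persulfide or longer chain is supported. If it starts as dimer and ends as PEGylated monomer, suspect bridge cleavage. A copper-oxidized control won't reveal this, because ordinary disulfides survive labeling, and desalting has not been shown to prevent it.

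The evidence for this behavior is narrow and the mechanism is inferred, so let each mutant's own unlabeled lane decide its caption.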